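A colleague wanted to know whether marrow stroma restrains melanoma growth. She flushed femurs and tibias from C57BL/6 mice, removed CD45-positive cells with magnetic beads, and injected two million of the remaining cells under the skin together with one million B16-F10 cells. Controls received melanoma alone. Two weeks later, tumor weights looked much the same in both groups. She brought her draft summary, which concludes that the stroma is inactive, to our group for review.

Repeat the experiment with 10⁵ stromal cells, keeping the melanoma at 10⁶ cells. Her dose may have been twenty times too high. Suppression by fresh marrow stroma can fade as more is added, so that it is clear at one stromal cell per ten tumor cells, slight at equal numbers, and gone at the two per tumor cell she chose. The reason is unproven, although subpopulations may offset one another.

The repeat should compare ratios of 0, 0.1, 1, and 2 in about twelve mice each, with tumors weighed at two weeks and 0.1 against 0 as the primary comparison. A group given 10⁵ CD45-positive cells in place of stroma will check specificity. Her bead depletion can stay as it is. She should not reduce the melanoma inoculum to give the stroma an advantage, because that raises the ratio further.

The dose pattern rests on narrow evidence and other laboratories' results are mixed, so she should confirm her best ratio independently. For now, her summary should say only that she detected no suppression at two stromal cells per tumor cell.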